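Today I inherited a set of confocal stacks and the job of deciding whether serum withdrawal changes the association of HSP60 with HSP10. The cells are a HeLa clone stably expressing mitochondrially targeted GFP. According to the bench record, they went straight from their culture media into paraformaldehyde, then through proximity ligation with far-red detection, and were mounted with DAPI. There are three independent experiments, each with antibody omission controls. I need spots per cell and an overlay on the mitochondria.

Each spot is an amplified DNA product formed where two antibody probes lie close together. Loading live cells with MitoTracker Red CM-H2XRos can reduce the number detected, which is the reason for counting on separate, dye-free coverslips. My mitochondrial channel comes from expressed GFP, and these cells were never loaded with dye, so that concern does not apply. I will use the stacks I have, threshold the projections against the controls, and divide spots by nuclei. Single planes from the same cells will give the overlay, and GFP will let me check mitochondrial volume.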